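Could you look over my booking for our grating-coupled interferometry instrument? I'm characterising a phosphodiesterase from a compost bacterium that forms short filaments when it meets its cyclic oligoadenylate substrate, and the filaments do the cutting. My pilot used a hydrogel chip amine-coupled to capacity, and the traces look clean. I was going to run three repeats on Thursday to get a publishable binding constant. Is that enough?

Spend Thursday varying the loading. Your instrument senses bound mass, as SPR does, so if packed neighbours assemble and cut, escaping products will read as dissociation. Although filaments might seem likely to tighten binding, KD could be inflated tens of times in every repeat.

Prepare six surfaces, halving the coupling concentration each time. Measure the substrate and a confirmed non-cleavable analogue on each. Accept the native KD where it stops falling with density, provided the analogue stays constant and agrees. Without a plateau, quote an upper bound. This bias is sparsely documented, so let those controls decide.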